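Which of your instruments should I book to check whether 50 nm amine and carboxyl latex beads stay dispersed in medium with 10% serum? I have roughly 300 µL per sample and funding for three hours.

Book the dynamic light scattering (DLS) instrument and ask for low-volume cuvettes. These typically take 40 to 100 µL, and three hours should cover about a dozen samples.

I'd use the session like this:

- Measure medium with 10% serum alone, since its proteins and vesicles give peaks that can overlap your beads.
- Measure each bead in water for a baseline.
- Measure each in medium at your working concentration, both freshly mixed and after your full exposure time. Start those incubations beforehand so you aren't paying to wait.

Use 37 °C, allow a few minutes to equilibrate and take three readings per sample. Around 50 to 100 µg/mL is a reasonable starting point, as serum can swamp the signal at much lower concentrations. Check for sediment and mix gently before loading, but don't filter or spin, which would remove the aggregates.

Compare the intensity distributions, because serum distorts the average size and PDI. Growth of roughly 10 to 30 nm is consistent with a protein coat, while a peak at hundreds of nanometres or continuing growth indicates aggregation. The amine beads are likelier to clump. If you sonicate them in medium, bring a vortex-only aliquot too, since sonication can itself aggregate them.

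If your beads are fluorescent and too dilute for DLS, nanoparticle tracking in fluorescence mode can separate them from serum, provided they are bright enough. Differential centrifugal sedimentation is better if you need to resolve singles from doublets.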